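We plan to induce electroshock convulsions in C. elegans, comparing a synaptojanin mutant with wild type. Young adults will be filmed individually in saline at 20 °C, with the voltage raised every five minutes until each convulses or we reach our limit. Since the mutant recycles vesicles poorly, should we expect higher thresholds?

You may see that, but your measurement treats an animal already tested as though it were new. Continued exposure often achieves less than first exposure predicts. Lung cells dosed with chromate for weeks can contain less chromium than on day one, for reasons nobody knows.

If your early shocks dampen the mutant especially, its threshold will look falsely high. In flies, subthreshold trains can apparently prevent later seizures despite five-minute rests, to a degree that varies with genotype. In worms this is only a suspicion.

To settle it, assign fresh worms of each strain to your ladder or to one beginning comfortably above the typical convulsion voltage, with the same ceiling. Compare the fractions convulsing. Fixed thresholds should give matching fractions across schedules, and true resistance should appear under both.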